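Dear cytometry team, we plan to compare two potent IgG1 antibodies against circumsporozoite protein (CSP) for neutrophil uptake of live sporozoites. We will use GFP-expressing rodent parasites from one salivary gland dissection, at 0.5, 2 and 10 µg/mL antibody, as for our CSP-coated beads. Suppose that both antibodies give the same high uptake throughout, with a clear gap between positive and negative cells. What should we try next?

Dear colleagues,

Many people would question the gating, but with well-separated populations there is little to gain from moving it.

We would look instead at where the concentrations came from, which is an assay on one ingredient of a larger structure. Such assays tend to underrate activity when the rest of the structure lends extra contacts. Gene regulation offers an example: a mutant EWS/FLI protein barely activates an isolated DNA repeat, but works well on the full promoter containing it, possibly with help from adjacent factors.

Your beads are the isolated repeat, and the sporozoite is the full promoter. Its repetitive CSP probably gathers antibody and engages Fc receptors more efficiently. Both antibodies could thus be saturating, and you would call them equal without having tested the range in which they might differ. At 10 µg/mL, direct killing can also confound uptake.

Beads can greatly understate these antibodies' potency. Those needing about 1 µg/mL for clear bead uptake can be robustly active on live sporozoites at 5 ng/mL, some twentyfold below the bead detection floor. Please prepare each at 125, 25, 5, 1, 0.2 and 0.04 ng/mL, plus a no-antibody control. Incubate 10,000 sporozoites per well with antibody for 25 minutes at 37°C, add as many neutrophils, spin them together and allow another 25 minutes. Keep volumes identical. This range is an extrapolation, so use the first run to find the midpoints, then space the doses more tightly around them.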